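The medium for growing adult mouse pituitary organoids is rich in added growth factors. Newborn cells do much better with several left out, possibly because they produce their own. Comparing the ages only in adult medium therefore conceals a large newborn advantage.

An hour in hot, dilute acetic acid releases lipid A from the surface molecules of many bacterial strains, but can leave a close relative's largely intact, perhaps owing to different core sugars. In each case, an inherited default serves some samples better than others.

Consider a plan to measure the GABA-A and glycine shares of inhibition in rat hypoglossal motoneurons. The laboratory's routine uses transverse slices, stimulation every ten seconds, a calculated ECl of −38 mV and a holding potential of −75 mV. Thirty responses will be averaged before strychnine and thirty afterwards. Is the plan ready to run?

This routine also ranks two candidates under one default, so a poor fit could pass for weakness. The holding potential takes the place of the medium or acid, and the receptor with less driving force is the disadvantaged sample. If that is GABA-A, inhibition will look more glycinergic than it is.

The grounds for suspicion come from the cochlear nucleus, where GABA-A currents can reverse 10–15 mV below glycine currents and up to roughly 30 mV below calculated ECl. Evidence across laboratories is mixed, and the cause is unidentified.

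The plan therefore needs a check in every motoneuron. Record at 10 mV intervals from −105 to +15 mV, repeat in strychnine, and confirm block with gabazine. Correct for junction potential and series resistance, derive glycine by subtraction, and compare slope conductances at −60 mV. Use simple current ratios only if the measured reversals coincide.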